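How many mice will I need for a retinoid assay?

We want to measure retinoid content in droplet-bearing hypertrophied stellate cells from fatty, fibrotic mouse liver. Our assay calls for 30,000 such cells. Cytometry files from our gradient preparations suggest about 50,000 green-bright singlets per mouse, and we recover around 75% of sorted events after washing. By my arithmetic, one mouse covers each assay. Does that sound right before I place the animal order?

**Best answer:** Probably not, because green events are not all intact cells. Those with the highest side scatter mostly leave the sorter opaque and diffusely fluorescent, without discrete droplets, although they look pure on reanalysis.

Settle the gate before ordering. View side scatter on a linear axis, ideally from the 561 nm laser, against logarithmic green fluorescence. Test-sort the medium and high bands and score 100–200 cells each by phase contrast and fluorescence. Cap scatter where opaque cells become the majority, and **count only the medium band as your supply**.

The required events equal N/(f × r), where N is your target, f is the fraction with fluorescence confined to droplets, and r is recovery. Expect f to be around half, giving 30,000/(0.5 × 0.75) = 80,000 medium-band events. Divide that by your medium-band yield per mouse and round up. If that yield were 20,000, you would need four mice.

Measure f yourself, since evidence is limited and preparations vary greatly. Extract the same day, and report that the bulk result includes opaque cells.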